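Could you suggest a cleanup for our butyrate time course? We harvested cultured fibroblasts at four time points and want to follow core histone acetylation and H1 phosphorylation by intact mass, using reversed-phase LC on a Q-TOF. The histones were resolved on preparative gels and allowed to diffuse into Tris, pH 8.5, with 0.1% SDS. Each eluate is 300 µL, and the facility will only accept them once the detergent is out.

Acetone precipitation is the standard answer, but it could cost you the H1 signal and scatter the others into +98 Da satellites that confuse your acetylation assignments. These probably arise when acetone condenses in alkaline solution and the products attack protein. That happens in the tube, whichever instrument follows, and working cold or fast won't reliably avoid it.

My plan is to precipitate with acid.

1. Bring each eluate to 25% trichloroacetic acid by slowly adding 100 µL of 100% (w/v) stock. Mix and leave on ice for 30 minutes.
2. Pellet at 10,000 × g for 10 minutes at 4 °C.
3. Use acetone only to rinse this acidic pellet. Apply 500 µL, ice-cold, twice, with 5-minute spins at 16,000 × g and 4 °C.
4. Air-dry for 20 minutes, take up in 100 µL of LC-MS water, vacuum-dry and reconstitute in your LC loading solvent.

This has had little validation, so rehearse with a standard containing all five histones. Against untreated standard, confirm that H1 persists, H4 recovery is adequate and no new satellite series appears.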